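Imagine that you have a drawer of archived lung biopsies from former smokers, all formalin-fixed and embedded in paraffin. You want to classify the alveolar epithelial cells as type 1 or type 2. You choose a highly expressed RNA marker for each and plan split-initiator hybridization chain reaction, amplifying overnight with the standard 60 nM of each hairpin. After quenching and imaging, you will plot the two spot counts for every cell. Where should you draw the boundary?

Before you draw anything, ask what you have counted. Under these conditions you can get nonspecific spots, which give a cell credit for a marker it doesn't express. Moving the boundary won't tell you which spots those are.

Where might they come from? Surplus hairpins could cling to the tissue, or assemble with no initiator. Alternatively, stray probes could be starting the reaction, and then using less hairpin might dim good and bad spots together. None of these is the clear favorite, so watch both kinds of spot when you dilute.

Take adjacent sections that you know contain both cell types. Amplify overnight at 6 and at 60 nM, with probes and without, and keep quenching and imaging identical. Add a section with no hairpins to see the tissue's own fluorescence.

Why start with six? At that concentration, counts of highly expressed markers separate these two cell types in quenched paraffin lung with almost no overlap. So if your marker spots hold and your false spots shrink in number or stay few, stain the drawer at 6 nM and draw your boundary on those counts.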